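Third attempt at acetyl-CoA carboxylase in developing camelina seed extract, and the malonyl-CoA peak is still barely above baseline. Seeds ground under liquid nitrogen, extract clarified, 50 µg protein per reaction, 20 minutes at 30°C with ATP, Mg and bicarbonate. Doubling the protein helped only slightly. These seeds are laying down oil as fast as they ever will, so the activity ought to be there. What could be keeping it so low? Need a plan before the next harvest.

My best bet is that the plastid enzyme, a fragile multisubunit complex, is falling apart on extraction and dilution. Extract fresh seeds at pH 8 with 10% glycerol, 2 mM DTT and protease inhibitors, keep it concentrated and assay immediately. Spin gently, since some subunits pellet with membranes.

The poor response to extra protein also suggests inhibitors or product consumption. Before harvesting, spike malonyl-CoA into active and boiled extracts. If only the active extract loses it, shorten reactions to 2 to 5 minutes. If it survives, try spin desalting. Use fresh bicarbonate and about 0.5 mM acetyl-CoA, then quench with acid and keep samples cold.

Your fallback is radiolabeled bicarbonate fixation, with and without acetyl-CoA, which is far more sensitive and also counts any product that has hydrolyzed to free malonate.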